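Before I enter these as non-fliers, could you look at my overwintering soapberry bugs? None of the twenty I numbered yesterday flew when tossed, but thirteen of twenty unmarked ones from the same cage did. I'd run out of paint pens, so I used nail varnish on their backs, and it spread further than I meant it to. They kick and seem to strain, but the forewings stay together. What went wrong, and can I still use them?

The varnish has almost certainly glued the forewings together or to the scutellum, so enter these as untestable because of marking. The unmarked bugs' 13 of 20 (65%) is your usable result for now.

Check under a lens by gently lifting a forewing with a fine brush. If the varnish flakes off easily with forceps, retest after a day's rest, but keep those results separate because the wings may be damaged. Avoid acetone, which can kill them. Any that stay stuck are still fine for body measurements or breeding.

For the flight data, start with fresh long-winged bugs in numbered cups, or mark them after testing. If you must mark first, put a pinhead dot of acrylic on the pronotum, and check that a few still fly once it dries.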